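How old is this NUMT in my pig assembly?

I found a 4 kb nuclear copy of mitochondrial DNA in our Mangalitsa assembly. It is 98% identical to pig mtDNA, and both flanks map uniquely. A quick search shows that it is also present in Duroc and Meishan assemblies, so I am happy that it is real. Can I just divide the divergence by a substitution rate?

Best answer: You have checked that those breeds carry it, but how similar is each of their copies to mtDNA? Extract them by their flanks and align all three to the same doubled mitogenome. They should score almost alike.

If the others come out near 90%, yours may have been overwritten by mitochondrial reads during assembly or polishing, and your division would give about a fifth of the real age. That explanation is unproven and most loci agree, but unique flanks cannot exclude it. Settle any conflict with raw long reads anchored in the flanks, and hold off on a date until then.

For a confirmed recent copy (above 80% identity, under roughly 10 million years), keep alignments over 150 bp outside the control region and calculate (1 − f) × T. Here T is the age of a reconstructed ancestral suid mitogenome, and f is the share of ancestor-to-modern changes that your NUMT carries. Quote a range, checked against a mitochondrial tree and against which relatives have the insertion or a clean empty site.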